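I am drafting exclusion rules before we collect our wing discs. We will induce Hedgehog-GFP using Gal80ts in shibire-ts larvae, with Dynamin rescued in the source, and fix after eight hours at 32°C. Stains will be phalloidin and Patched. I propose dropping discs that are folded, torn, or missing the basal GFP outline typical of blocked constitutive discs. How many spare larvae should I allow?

Before counting spares, look at where your third rule comes from. It judges a freshly started system by the appearance of one that has run for a long time. Such a hallmark can depend on previously stored material, so a perfectly good sample without that store may fail the test.

Your basal outline is such a hallmark, perhaps reflecting relocated old Hedgehog or a heavier dose. Protein induced together with the block forms apically biased puncta and does not build up basally. You would discard your successful discs and might retain those with leaky expression, however many larvae you reared.

Replace that rule with one suited to new protein. Take full-thickness stacks, including the lumen, at about 0.5 µm spacing, and score puncta against both stains in orthogonal views. With a working block, expect upwards of nine in ten at cell surfaces, against roughly six in ten without it, and no cytoplasmic Patched-positive Hedgehog particles. Estimate your spares from a pilot scored this way, and treat a continuous basal outline as a reason to check for expression before the shift.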